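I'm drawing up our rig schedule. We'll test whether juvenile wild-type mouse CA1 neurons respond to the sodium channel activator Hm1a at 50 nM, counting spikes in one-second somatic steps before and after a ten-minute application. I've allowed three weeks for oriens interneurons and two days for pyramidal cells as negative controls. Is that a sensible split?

Every session on that calendar relies on an artificial input that joins the pathway near its end. Changes further up can escape such a measurement entirely. In your cells, somatic current probably bypasses dendritic boosting of synaptic potentials, and step firing can stay constant while Hm1a is acting. You could finish the month wrongly believing that neither population responds.

Book the time for synaptic stimulation. In each recording, allow a few minutes to adjust Schaffer collateral shocks until four to six of ten, delivered at 1 Hz, evoke a spike. Leave the intensity there, apply Hm1a, and measure the probability again.

Divide the weeks more evenly, too. Wild-type pyramidal cells become more likely to spike to a single shock, as oriens interneurons do, even when inhibition is unblocked. Give both a full series, with time-matched vehicle sessions interleaved as your negative controls.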